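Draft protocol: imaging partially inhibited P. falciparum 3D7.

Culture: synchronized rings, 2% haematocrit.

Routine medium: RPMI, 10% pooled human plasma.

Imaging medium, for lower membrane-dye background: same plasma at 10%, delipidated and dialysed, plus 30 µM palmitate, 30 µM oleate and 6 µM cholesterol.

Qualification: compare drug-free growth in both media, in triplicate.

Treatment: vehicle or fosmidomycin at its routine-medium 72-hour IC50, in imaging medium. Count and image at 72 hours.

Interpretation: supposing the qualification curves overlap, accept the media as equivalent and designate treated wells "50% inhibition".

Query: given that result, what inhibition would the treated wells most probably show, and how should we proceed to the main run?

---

Overlapping curves would tell you that the imaging medium supports parasites whose isoprenoid synthesis is intact. That makes fatty acid starvation or loss of an essential nutrient during dialysis a small worry. It doesn't tell you whether the media are equivalent once that pathway is partly blocked.

Could the free drug concentration change? Fosmidomycin is small, very polar and little bound to plasma proteins, so removing lipid should hardly alter it. Timing shouldn't matter either, since both measurements use 72 hours, provided the starting stage matches.

What else does delipidation remove, though? Fosmidomycin starves the parasite of isoprenoid precursors, and loss of protein prenylation is a major reason it kills. Parasites can use external prenols, and geranylgeraniol in particular can partly bypass the block. Plasma lipids include isoprenoid compounds that stripping would deplete, and palmitate, oleate and cholesterol cannot replace them as prenyl donors. An untreated parasite makes its own and wouldn't notice the loss, whereas a half inhibited one might depend on salvage. Your routine IC50 may therefore include some protection from plasma that the qualification cannot detect.

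I would expect more than 50% inhibition in the treated wells. I am moderately confident of the direction and much less sure of the size, because I don't know how much usable prenol your pool contains. Still, a modest potency shift near the midpoint could leave you imaging mostly arrested or dying parasites.

Before the main run, measure 72-hour fosmidomycin dose responses side by side in both media, using the same plasma pool and ring preparation. Then treat at the IC50 obtained in imaging medium, and label the wells by the inhibition actually counted against their own vehicle controls.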